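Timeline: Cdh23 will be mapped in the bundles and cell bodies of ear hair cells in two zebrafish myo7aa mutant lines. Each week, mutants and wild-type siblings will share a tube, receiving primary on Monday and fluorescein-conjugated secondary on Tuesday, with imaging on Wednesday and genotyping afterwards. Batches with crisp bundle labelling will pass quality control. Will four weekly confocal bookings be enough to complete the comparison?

Variation between staining batches would be the customary concern, but sharing a tube means it will affect both genotypes equally.

The schedule is more vulnerable in accepting each run on its strongest signal. Success where a protein is densely packed says little about sensitivity where it is only passing through. If the lesser pool never appears in controls, a run can pass inspection while being incapable of showing that pool's loss.

All four batches could thus be approved on their bundles, which still receive Cdh23 in myo7aa mutants, while every cell body stayed dark. The month would probably end in a report of no difference, and the marked depletion of mutant cell bodies would be missed.

Conjugated secondaries can leave cell-body Cdh23 undetected even in wild type, so the timeline must accommodate amplification. Tuesday needs five 30-minute washes, a 20-minute postfix and reblocking before an overnight biotinylated secondary at 1:250. Wednesday needs those washes again, 25 minutes in avidin-biotin-peroxidase complex, further washes, about 20 minutes in 1:50 fluorescent tyramide, and stopping and washing. I would move imaging to Thursday.

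Please also add an initial week to set antibody dilution and development time on wild type, with no-primary and Cdh23-deficient controls. Keep a parallel fluorescein tube for assessing bundles, and pass each amplified batch only if its wild-type cell bodies are clearly above background.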